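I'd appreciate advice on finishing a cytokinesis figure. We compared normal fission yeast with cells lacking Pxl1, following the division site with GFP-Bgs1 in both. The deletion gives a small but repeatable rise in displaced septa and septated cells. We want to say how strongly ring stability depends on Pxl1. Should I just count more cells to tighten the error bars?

Spend the effort on two more strains, because extra counting would probably just sharpen an underestimate. GFP-Bgs1 makes pxl1Δ rings slide less and eases their septation problems, while normal cells have little room to improve. It reportedly helps a second ring mutant too. Grow both genotypes with native Bgs1 alongside your current pair, and score all four by Calcofluor White staining. Build the figure around the native pair, and show the tagged pair beside it. Rescue is documented for just one construct, so this comparison will tell you how much yours conceals.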